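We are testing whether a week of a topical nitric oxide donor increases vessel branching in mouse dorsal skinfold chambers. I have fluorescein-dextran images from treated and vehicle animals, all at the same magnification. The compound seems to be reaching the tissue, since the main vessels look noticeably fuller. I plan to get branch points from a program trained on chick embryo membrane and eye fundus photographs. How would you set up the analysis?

Those fuller vessels matter, because widening alone could produce your hoped-for result. A program with this training can fill one wide fluorescent vessel with an imaginary network and register a single fork several times. Branch counts may reach about ten times a hand count even when total length matches and the overlay seems fine.

Start with pilot images from both arms and state whether capillaries qualify. Have one rater mark junctions, without overlays, around the largest vessels and in one area of fine vessels. Then inspect the largest vessels' tracings close up. Accept only one centerline per vessel and one marker per true fork. List false junctions within vessels, duplicates, artifacts and missed branches separately.

Divide automated by manual counts in identical regions. A relative comparison is defensible only if this ratio holds steady across arms. If false junctions are plentiful or concentrated in treated animals, count by hand, at around twelve minutes per image, or retrain and recheck. The tenfold figure comes from sparse evidence in untreated chambers, so let your own ratios guide the decision.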